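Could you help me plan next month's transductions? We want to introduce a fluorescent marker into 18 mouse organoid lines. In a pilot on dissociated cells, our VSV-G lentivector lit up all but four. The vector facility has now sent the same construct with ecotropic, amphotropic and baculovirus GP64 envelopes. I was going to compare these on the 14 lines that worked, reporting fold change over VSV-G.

Fluorescence requires both entry through the envelope and cellular support for the core, so your pilot cannot say which failed. Those four lines might transduce well through another envelope.

Run all four vectors on all 18, alongside dose-matched envelope-free particles. Reproducible signal above background from any vector qualifies a line and suggests that its failures with other validated stocks lie at entry. If nothing works, leave the cause open.

Compare each stock against itself on one susceptible reference line, since fold change over VSV-G rewards lines merely for admitting VSV-G badly.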